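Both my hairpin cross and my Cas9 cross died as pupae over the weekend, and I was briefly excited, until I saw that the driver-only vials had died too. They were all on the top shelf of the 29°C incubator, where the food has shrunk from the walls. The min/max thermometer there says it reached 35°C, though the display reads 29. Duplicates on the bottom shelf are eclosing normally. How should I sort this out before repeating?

The top shelf overheated. Prolonged exposure to 35°C kills pupae, and the dead driver controls and shrunken food fit, so those vials tell you nothing about your gene. The display only reports the temperature at its own sensor.

1. Move the surviving vials to a reliable incubator if you have one, leave the top shelf empty, and warn anyone else using it.

2. Look for the cause. Poor circulation is likeliest, so check that the fan runs and that trays aren't blocking the vents. Next, look for a lamp or heater near that shelf. If neither explains it, suspect the controller or a weekend rise in room temperature, particularly if the unit can't cool.

3. Log both shelves for at least 72 hours, including a weekend, with the usual load and probes in vials of water. Compare the probes side by side first. A constantly hot top shelf points to airflow, peaks during lights-on point to the lamp, and spikes on both shelves point to the controller or room.

4. Aim for 28.5 to 29.5°C wherever the flies sit, and about 60 to 70% humidity, adding a pan of water if needed. If it can't hold that, get it serviced and borrow space. You could also use 25°C, accepting weaker GAL4 activity, unless you rely on GAL80ts.

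5. Score the bottom-shelf duplicates now, by genotype. Normal eclosion could be all balancer siblings, so your crosses may still be lethal. If the experimental class is present in the expected numbers, neither is lethal under those conditions, and I'd check knockdown and editing next.

6. Repeat with fresh food and parents from unaffected stocks, because heat can sterilize males. Let them lay at 25°C for a day or two before shifting the vials, unless you need the strongest embryonic effect.

Keep each cross in the same tray as its controls, with the min/max thermometer beside them, and reset it every Friday.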